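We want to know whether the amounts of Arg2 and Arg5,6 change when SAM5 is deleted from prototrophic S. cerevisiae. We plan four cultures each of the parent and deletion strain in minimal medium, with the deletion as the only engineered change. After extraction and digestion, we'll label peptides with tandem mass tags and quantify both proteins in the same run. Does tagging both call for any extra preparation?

No, the usual workflow applies. Trouble arises with C-terminal epitopes encoded at both native genes: in at least one background, that combination makes cells require arginine although neither tag does alone. Because the affected pair varies with genotype, such strains need comparing with matched controls on minimal plates with and without arginine.

Your labels go onto peptides after extraction, so the living cells contain untagged enzymes. Harvest all eight cultures at the same density, digest equal protein amounts, confirm labelling efficiency, and run them in one multiplex, quantifying each enzyme from its unique peptides.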